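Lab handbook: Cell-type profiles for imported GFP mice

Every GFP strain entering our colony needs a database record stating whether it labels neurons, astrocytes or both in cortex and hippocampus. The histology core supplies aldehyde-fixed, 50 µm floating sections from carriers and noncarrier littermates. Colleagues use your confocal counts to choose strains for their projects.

1. Split neighboring sections from both genotypes into heated and unheated sets. Routine staining can show neurons clearly yet miss expressing astrocytes, making a broad reporter look neuronal.
2. Wash, then heat the first set in 0.1 M Tris (pH 8.0), 50 mM glycine, at **80°C for 15 minutes before blocking**. Heat probably exposes epitopes hidden by fixation. Cool and rinse.
3. Block and stain both sets together for GFP and NeuN or GFAP. Use anti-GFP because native fluorescence may fade. Add SOX9 in cortex, where GFAP misses many astrocytes.
4. Keep confocal settings constant and sensitive enough for faint cells. Threshold against matching noncarrier sections, because heating can change background.
5. Record double-positive cells over all marker-positive cells for each region and treatment, so that any gain is visible by cell type.
6. Adopt heating if that fraction rises with clean noncarriers and preserved markers and structure. Skip it if there is no gain. Support across antibodies and fixatives is lacking, so never enter "astrocyte-negative" without running both sets.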